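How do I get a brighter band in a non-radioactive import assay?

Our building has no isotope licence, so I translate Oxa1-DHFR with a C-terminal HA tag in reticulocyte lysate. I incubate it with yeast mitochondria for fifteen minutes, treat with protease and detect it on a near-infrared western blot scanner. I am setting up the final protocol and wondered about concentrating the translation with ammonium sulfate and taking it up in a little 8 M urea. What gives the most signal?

Add the translation directly, because the detector does not change what the precursor needs. Oxa1's strong presequence binds TOMM34 in the lysate, which keeps it soluble and helps deliver it. Salting out followed by urea probably removes such helpers, so your concentrated stock could give a dimmer band despite the unfolded DHFR.

Have the mitochondria warm and energised, put the neat lysate in last, and mix. For more signal, raise the amounts of lysate and mitochondria until the protected band levels off. Before finalising, blot both preparations from one translation to check that your tagged construct behaves this way.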